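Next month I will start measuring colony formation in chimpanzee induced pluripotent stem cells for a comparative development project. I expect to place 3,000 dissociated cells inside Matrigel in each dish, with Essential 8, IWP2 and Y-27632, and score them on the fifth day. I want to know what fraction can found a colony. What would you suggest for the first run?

Colony yield reflects survival in the medium as well as a cell's ability to grow. Sparse human formative-like cells in your proposed conditions die despite Y-27632, whereas adding albumin gives roughly CloneR-level survival. Findings vary across labs, and yours is another species, so test the benefit directly. Give three dishes 1% human serum albumin and three none, with 10 µM Y-27632 and 2 µM IWP2 in all six for five days. Compare 100 × colonies / cells seeded, and use albumin for the project if it raises the yield.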